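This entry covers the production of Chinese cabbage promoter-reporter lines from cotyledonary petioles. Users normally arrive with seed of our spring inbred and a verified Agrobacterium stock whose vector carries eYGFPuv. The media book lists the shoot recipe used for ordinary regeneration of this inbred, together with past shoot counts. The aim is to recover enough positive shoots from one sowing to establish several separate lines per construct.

Raise the donor seedlings on tenoxicam, and set the NAA level using infected explants. Steps 1 and 2 deserve the most care.

1. Calibrate the shoot medium in a pilot. At fixed cytokinin, compare the listed NAA concentration with several higher ones on inoculated explants, and keep the most productive. Infection roughly halves regeneration and moves the NAA optimum upward, so the media book may understate the requirement.
2. Germinate sterilised seed with 50 µM tenoxicam, and use none afterwards. The drug dampens plant immunity, and at this stage it can increase shoots by a third or a little more. Putting it in co-cultivation or shoot plates will not make up for a missed pretreatment.
3. Sow solvent controls at the same time, ideally enough for three replicates of 50 explants per treatment. The benefit rests on little evidence, at a single dose, and needs checking in each genotype. Reserve some explants uninfected to measure the loss caused by the bacteria.
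4. Excise the cotyledons and dip the petioles for about two seconds in Agrobacterium at an OD600 of 0.2. This inoculates the cut ends where shoots arise.
5. Co-cultivate in darkness for three days at 23 °C to allow DNA transfer.
6. Move explants, about ten per plate, onto medium with cytokinin, the calibrated NAA, silver nitrate and an antibiotic to clear Agrobacterium. Keep them at 25 °C with 14 hours of light. These dip and culture settings are workable but are not established optima.
7. Leave out kanamycin and hygromycin, which depress regeneration further. Find positives by their fluorescence under 365 nm light.
8. Score at 25–30 days. Divide all shoots by explants for regeneration efficiency, and fluorescent shoots by explants for transformation efficiency.
9. Root and genotype the positives, labelling each by source explant, because shoots of common origin may share an insertion event.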